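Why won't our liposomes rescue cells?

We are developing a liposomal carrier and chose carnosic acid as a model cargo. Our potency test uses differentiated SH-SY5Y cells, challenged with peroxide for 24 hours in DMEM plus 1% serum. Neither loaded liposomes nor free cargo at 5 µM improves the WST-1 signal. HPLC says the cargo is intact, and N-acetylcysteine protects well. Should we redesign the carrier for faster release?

Leave the carrier alone until free cargo works. Carnosic acid can look inactive in your medium yet protect in Neurobasal, even when added at the same moment as peroxide. Your N-acetylcysteine result is no reassurance, since it succeeds in both.

Change the cells into Neurobasal-A with 0.4% antioxidant-free B27, without serum, 24 hours ahead. Adjust peroxide to match the damage on a parallel DMEM plate, then compare free cargo, loaded liposomes and empty liposomes in each. This medium effect has limited support and isn't established for liposomes, so let that comparison decide your assay conditions.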